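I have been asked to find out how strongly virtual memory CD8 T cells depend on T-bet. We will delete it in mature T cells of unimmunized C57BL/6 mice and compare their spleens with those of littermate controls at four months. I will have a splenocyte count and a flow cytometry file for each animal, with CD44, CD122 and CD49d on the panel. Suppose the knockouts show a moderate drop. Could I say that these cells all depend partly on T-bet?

I couldn't say that from this panel. The usual gate includes a Helios-enriched Ly49+ population, and deleting T-bet in mature T cells detectably reduces only the Ly49− cells. A steep loss in one fraction could therefore look like a moderate loss throughout. Results differ between labs, so I need to see how much this matters in our colony before committing the main cohort.

I'll start with a few mice of each genotype, all four months old, since age also changes the mixture. I'll count each spleen and add anti-Ly49C/F/I/H, clone 14B11, to the stain. It needs its own channel, because I want to count the positive cells as well.

My gates will run from live singlets to CD8 T cells to CD44hi CD122hi CD49dlo cells, which I'll then divide by Ly49. I'll also fix an aliquot and look for Helios enrichment on the Ly49+ side. That confirms the phenotype, though it won't tell me whether the cells suppress anything.

For each mouse, I'll record f, the Ly49+ share of the gate. The Ly49− frequency is the gate frequency × (1 − f), and the Ly49+ frequency is the gate frequency × f. I mustn't borrow an average f from the controls, as that would erase the very difference I'm looking for. With frequencies expressed as proportions of CD8 T cells, multiplying by each spleen's CD8 count gives cells per spleen.

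The step that matters most is calculating the knockout-to-control ratio twice, once for the whole gate and once without the Ly49+ cells. If the two ratios tell the same story, the ordinary gate will do for sizing the loss. If they differ materially, I'll split the gate in every mouse of both genotypes and report Ly49− cells, Ly49+ cells and the total.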